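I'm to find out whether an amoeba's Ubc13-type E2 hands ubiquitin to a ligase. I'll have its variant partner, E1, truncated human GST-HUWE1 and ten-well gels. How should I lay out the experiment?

My instinct is plus and minus E2, but that subtracts an entire protein to test one ability, which then gets credit for everything. I remember that enzyme-deficient beetle larvae benefit even from boiled replacement enzyme, probably as food.

My E2 might also help without catalysing, and I'd wrongly call it active. The evidence is slim, but this HUWE1 construct can make a smear with an unchargeable variant and still leave the no-E2 lane empty.

So I'll first test charging without ligase or partner, seeking a band 8.5 kDa up that reduction removes. Then I'll run wild type beside a folded catalytic cysteine-to-alanine mutant, both at 2.5 µM, ahead of extra dropouts. I'll claim transfer only with a thioester and a cysteine-dependent smear. Ligase reactions will go with and without partner, and I'll check for monoubiquitination and free chains before writing "inactive".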